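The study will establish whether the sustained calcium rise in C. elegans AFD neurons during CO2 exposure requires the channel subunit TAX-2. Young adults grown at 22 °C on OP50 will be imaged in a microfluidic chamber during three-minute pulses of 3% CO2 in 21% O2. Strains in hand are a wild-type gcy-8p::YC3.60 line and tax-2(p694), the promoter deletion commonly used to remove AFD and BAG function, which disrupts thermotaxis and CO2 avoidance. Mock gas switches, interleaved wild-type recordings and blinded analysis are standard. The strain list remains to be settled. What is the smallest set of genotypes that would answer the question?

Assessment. The minimum depends on whether a comparison of wild type with tax-2(p694) would be interpretable whichever way it fell. The allele removes upstream sequence and the start of the gene, leaving the channel core encoded and function intact in several other neurons. Its reputation for eliminating AFD function rests largely on expression patterns and behaviour. Failed thermotaxis or CO2 avoidance does not establish that AFD contains no TAX-2, since a reduced supply could spoil behaviour while still supporting calcium entry over a three-minute stimulus. A lost response would therefore be informative, but a surviving or partial one could reflect either residual channel or a different entry route. Resolving that requires a coding null.

The allele also affects BAG and other sensory neurons, so a lost AFD signal could be indirect. An AFD-specific rescue would locate the requirement, but the stated question is whether the subunit is needed at all, and that strain can wait. Unrelated mutations in an old mutagenised stock are a more relevant alternative explanation. Agreement between p694 and an independently derived null would make them very unlikely, which justifies retaining the strain already in hand.

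The reporter is a further consideration, because gcy-8 expression depends partly on signalling through this channel and may be lower in mutants. YC3.60 is ratiometric, so moderate dimming should mainly add noise, and severe dimming would be evident on acquisition. Mechanical and thermal disturbances from switching, relevant in so temperature-sensitive a neuron, are already covered by the mock pulses.

The study should use three genotypes, all carrying the same gcy-8p::YC3.60 transgene: wild type, tax-2(p694), and a sequence-confirmed tax-2 null disrupting the channel core. Loss of the sustained rise in both mutants would establish the requirement, persistence in the null would refute it, and loss in the null alone would point to TAX-2 remaining in AFD or acting elsewhere. Residual activity in p694 is only a risk, but this set is very likely to be decisive either way.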